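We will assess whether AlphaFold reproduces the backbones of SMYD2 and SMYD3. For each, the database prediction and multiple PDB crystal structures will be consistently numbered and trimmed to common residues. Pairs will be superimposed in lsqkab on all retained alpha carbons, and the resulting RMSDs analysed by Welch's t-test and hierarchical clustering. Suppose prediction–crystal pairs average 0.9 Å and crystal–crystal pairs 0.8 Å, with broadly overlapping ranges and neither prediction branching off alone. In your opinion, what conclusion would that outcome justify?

Let's start with what RMSD responds to, which is the distance between matched alpha carbons after a rigid fit. Could that fit manufacture agreement? We use the same residues and the same least-squares procedure for every pair, with no rejection of badly fitting atoms. The fit finds the minimum RMSD, but it cannot bend a wrong backbone into a right one. Fitting on one lobe would change the numbers, but our whole-chain fit is a fair common measure.

Now suppose the predictions were wrong. What would we see? A misfolded domain or a substantially misplaced C-terminal lobe would push the RMSD towards several ångströms, and the prediction would tend to branch off alone. We see 0.9 Å against 0.8 Å, with no such branch. A local error could still hide, since five residues displaced by 4 Å among roughly 400 would only raise 0.8 Å to about 0.9 Å. So we can inspect per-residue deviations, and we say nothing about trimmed regions. We also lean on the small difference and overlapping ranges, because pairs share structures and a non-significant Welch test would not establish equivalence.

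Could the agreement come from prior exposure? Crystal structures of both proteins predate AlphaFold's training cutoff, so they could have informed the models through training or templates. That would matter greatly if we were claiming accuracy on unseen proteins. Our question, though, is whether these database models reproduce these backbones, and the comparison answers that however the agreement arose.

So we can conclude that AlphaFold reproduces the overall backbones of SMYD2 and SMYD3, over the shared residues, to about 0.9 Å, nearly as closely as their crystal structures match one another. We should report each protein separately and note that this was not a blind prediction test, nor an assessment of side chains or alternative conformations.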